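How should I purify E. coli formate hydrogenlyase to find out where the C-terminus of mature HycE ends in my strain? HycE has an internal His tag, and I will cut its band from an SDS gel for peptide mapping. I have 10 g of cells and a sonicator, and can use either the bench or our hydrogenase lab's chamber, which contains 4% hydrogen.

Any purification can shed a weakly held subunit, which misleads you if you are asking what binds to what. This complex is an example. Under hydrogen it keeps its hydrogenase activity but loses almost all FdhF, whereas air preserves some FdhF at the expense of the [NiFe] site.

Your answer, however, lies in the covalent chain of HycE. The departure of FdhF can't change where that chain ends, and SDS will separate the subunits anyway.

Use the standard anaerobic preparation. Sonicate, pellet the membranes, extract with 0.5% LMNG for an hour and capture HycE on nickel resin. Then run the gel and excise your band.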